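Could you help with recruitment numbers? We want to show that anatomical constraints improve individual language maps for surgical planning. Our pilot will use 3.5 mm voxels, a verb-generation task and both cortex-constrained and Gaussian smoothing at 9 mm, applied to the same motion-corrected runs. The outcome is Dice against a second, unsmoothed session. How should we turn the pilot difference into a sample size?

Patient movement would be most people's concern, but both methods receive identical runs, so neither gets stiller patients.

Your difference, however, combines the property of interest with another that can shift the outcome. Extra replicates only make such a mixture more precise. In fluorescence binding assays, leftover DNA and RNA raise the reading without any target, probably by thickening the solution, and repeating wells cannot remove that offset.

Your offset would come from lighter smoothing. Equal widths average fewer voxels once cortical boundaries cut the connections, especially with voxels about as thick as cortex. An unsmoothed reference probably rewards this, inflating the apparent anatomical effect and leaving you with too few patients to test the real one.

Base recruitment on a contrast at equal noise reduction. Filter unit-variance white noise on each pilot patient's grid, and find the narrower Gaussian giving the same median grey matter value of 1/output variance as the constrained filter. Include no smoothing, to learn whether either helps. Then calculate sample size from the smallest worthwhile Dice gain and the standard deviation of the paired, noise-matched differences.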